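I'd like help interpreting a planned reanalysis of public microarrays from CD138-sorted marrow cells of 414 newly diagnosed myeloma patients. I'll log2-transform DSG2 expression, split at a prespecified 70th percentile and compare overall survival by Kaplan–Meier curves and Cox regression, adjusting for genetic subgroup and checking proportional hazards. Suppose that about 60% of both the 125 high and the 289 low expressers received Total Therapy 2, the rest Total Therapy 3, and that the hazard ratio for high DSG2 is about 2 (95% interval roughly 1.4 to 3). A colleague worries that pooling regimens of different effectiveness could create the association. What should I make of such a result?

Let's draw what the colleague's explanation needs: one arrow from regimen to survival, and another linking regimen to DSG2 group. We can grant the first, since Total Therapy 3 may well be more effective. For the second, we have about 75 of 125 high expressers and 173 of 289 low expressers on Total Therapy 2. That is 60% on each side, so the link is missing.

How much imbalance would we need? Suppose, generously, that the older regimen doubled the hazard. To manufacture a hazard ratio of 2, we would need virtually all high expressers on it and virtually all low expressers on the newer one. A difference of a few percentage points would shift the ratio by only a few percent.

Could pooling still distort the size? Mixing patients with different baseline risks can move a Cox estimate even when groups are balanced, but usually modestly and towards 1. DSG2 might also matter more under one regimen, in which case our estimate is a kind of average. Neither would create an association from nothing. We can stratify the Cox model by regimen to show this, expecting little change.

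So we should take the result as evidence that high DSG2 is associated with roughly twice the hazard of death in this cohort, plausibly 1.4 to 3 times, after adjustment for genetic subgroup. Pooling the regimens does not explain it. This supports DSG2 as a prognostic marker, though it does not show that DSG2 causes the poorer survival.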